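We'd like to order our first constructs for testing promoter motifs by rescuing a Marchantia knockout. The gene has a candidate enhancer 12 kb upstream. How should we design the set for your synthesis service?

I'd establish a wild-type construct that rescues fully before ordering the motif mutants, keeping the native spacing if possible. Moving an enhancer beside the promoter, or trimming it close to its conserved core, can give some rescue yet make a motif look essential when it is dispensable at the real locus.

For the first round, order:

1. A full genomic version, from beyond the enhancer through the gene and its introns to 1 to 2 kb downstream. This will probably need assembly from several fragments.
2. The same version with the enhancer deleted, to test whether it matters.
3. Two compact versions, with about 1 kb or several kilobases around the enhancer, joined to about 5 kb of promoter, the 5′ UTR and the gene. How much flank your enhancer needs is unknown, so compare both.
4. A compact version without the enhancer, plus an empty vector control.

Use one backbone, such as a pMpGWB vector with a different selection from your knockout. If Cas9 is still present, silently alter the guide target. Make the promoter a swappable module, and don't let codon optimisation or restriction site removal alter regulatory sequence.

Compare 10 to 20 independent lines each, using gemma-derived plants to avoid chimeras, and score the fraction rescued for each phenotype separately, plus expression. If a compact version matches the full one for every phenotype, use it to screen motif substitutions that preserve length, then confirm hits in the full construct, especially any that abolish several processes. With only a few motifs, editing them directly by CRISPR may be cheaper.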